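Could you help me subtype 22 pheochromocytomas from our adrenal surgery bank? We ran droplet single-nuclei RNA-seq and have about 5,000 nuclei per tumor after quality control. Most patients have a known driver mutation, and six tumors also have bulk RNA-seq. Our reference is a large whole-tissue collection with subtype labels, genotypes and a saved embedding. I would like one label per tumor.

The nuclei you recover need not mirror each cell type's share of bulk RNA. Pooling them all therefore may not reproduce whole tissue, and plentiful adrenal cortex can drag a tumor toward cortex-rich reference samples. Build your primary profiles from neoplastic nuclei alone.

1. Find those nuclei using chromaffin markers and inferred copy number. Leave out cortical, stromal, immune and sustentacular cells.
2. Sum their raw counts per tumor and note the neoplastic fraction. Make a separate all-nuclei set for comparison.
3. Quantile-normalize each set to the reference's log-scale distribution.
4. For each gene, subtract mean(observed expression − reference expectation for that genotype), calculated across your genotyped tumors.
5. Center the reference's clustering genes consistently with it, project into the saved embedding, and take labels from the neighbors. A cluster defined by cortex represents contamination and is not a subtype.

Prefer the neoplastic call when the two disagree. Experience elsewhere is mixed, however, so use your six bulk pairs to confirm which construction lands nearer its partner.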